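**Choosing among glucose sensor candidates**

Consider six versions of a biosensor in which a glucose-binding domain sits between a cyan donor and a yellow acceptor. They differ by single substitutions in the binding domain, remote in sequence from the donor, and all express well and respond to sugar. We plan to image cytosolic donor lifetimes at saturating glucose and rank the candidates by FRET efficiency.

The ranking needs six donor-only controls. A point variant can have an unquenched lifetime a few tenths of a nanosecond from its parent's while still working normally. My own suspicion is that the substitution is responsible, though I would not insist on it.

The consequence is a matter of arithmetic. A donor quenched from 3.9 to 3.0 ns has an efficiency of 23%, but would score 17% against a parental reference of 3.6 ns. An overly long reference inflates the score instead. Sorting raw lifetimes likewise confuses baseline with transfer.

For each candidate, make a control that retains the donor, linkers and substitution but lacks the acceptor chromophore. Image about ten control cells alongside the complete sensor in every session, using the same compartment, glucose level and settings. Calculate E = 1 − τDA/τD from the amplitude-weighted lifetimes of the sensor (τDA) and its control (τD). Pool controls only if their differences are much smaller than those you need to resolve. If one stands apart, record its spectrum and correct any emission ratios for a shift. Then rank the six sensors by their individually referenced efficiencies.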